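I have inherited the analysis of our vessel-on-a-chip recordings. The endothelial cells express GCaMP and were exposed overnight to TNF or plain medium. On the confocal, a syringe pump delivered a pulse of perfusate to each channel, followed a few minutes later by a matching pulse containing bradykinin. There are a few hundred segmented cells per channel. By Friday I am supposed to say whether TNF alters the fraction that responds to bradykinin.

My first instinct is to treat the perfusate pulse as a blank. But is it blank? A pump pulse changes shear, and TNF might change how readily these cells react to that. If it does, my blank contains real calcium signals. Mean + 3 SD would reach full response height with only about a tenth of the cells reacting, and I would lose bradykinin responders precisely in the sensitized channels.

A 99th percentile would not rescue me, since it falls among real signals once more than 1% react. Sharing an inflated threshold across the chip would just undercount everywhere. I need a local threshold with a fixed maximum.

I will start by confirming that laser power and gain were constant and that traces settled between pulses. For each cell and pulse, ΔF will be the smoothed peak minus the baseline directly preceding it.

Before looking at the TNF effect, I will pool perfusate values from untreated channels on all chips and put my maximum, C, above that noise and below convincing bradykinin peaks. It has to come from this confocal, because intensity units do not transfer.

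Then, using every cell in a channel, I will calculate:

`threshold = min(mean(perfusate ΔF) + 3 × SD(perfusate ΔF), C)`

My table needs two percentages per channel. One is bradykinin ΔF above the threshold. The other is perfusate ΔF above C, which shows shear sensitivity that would otherwise vanish into its own threshold.

I will plot perfusate amplitudes and uncapped thresholds by treatment, then open the traces wherever the cap applies. Clean transients would support capping, whereas focus jitter could give false positives. Heavy overlap between noise and signal would rule this approach out.

I only know of support from one nociceptor system, so I will rerun with higher and lower C. Shear responders could also pass as bradykinin responders. I will therefore recompare perfusate-negative cells, label them as a selected population, and request a B2 antagonist run.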